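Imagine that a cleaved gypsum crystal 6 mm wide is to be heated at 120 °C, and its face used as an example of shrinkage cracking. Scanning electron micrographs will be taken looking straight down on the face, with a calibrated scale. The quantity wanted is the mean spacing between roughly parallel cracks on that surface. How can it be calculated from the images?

Begin with what forms the image. Secondary electrons escape from very near the surface, so the micrograph shows where cracks meet the face. It does not measure the lattice inside. That gap matters when orderly surface features are read as inherited orientation, since heated millimetre gypsum can look aligned yet contain bassanite that is unoriented in bulk. Testing inheritance calls for powder ground before heating and low-dose electron diffraction. Here the unknown is itself a surface distance, so the images suffice.

Let the mean perpendicular spacing be s. A test line of length L, drawn at an angle θ to the cracks, advances L sin θ across them. It meets one crack for each distance s, so the expected number of crossings is N = L sin θ / s. Rearranging gives s = L sin θ / N, or simply L/N for perpendicular lines.

Image the large crystal as planned, draw perpendicular lines in fields across the face, and divide their total length by the total crossings. Report that spacing with the narrowest crack width you counted.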